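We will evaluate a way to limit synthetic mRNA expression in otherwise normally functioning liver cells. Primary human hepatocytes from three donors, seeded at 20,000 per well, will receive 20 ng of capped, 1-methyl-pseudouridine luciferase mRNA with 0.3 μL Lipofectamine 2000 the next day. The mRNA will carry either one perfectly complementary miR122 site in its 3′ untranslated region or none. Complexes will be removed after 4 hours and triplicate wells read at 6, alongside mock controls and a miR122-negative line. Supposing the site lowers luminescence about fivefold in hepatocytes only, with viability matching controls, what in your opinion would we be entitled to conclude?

Each transcript carries a single, perfectly complementary site. That matters because the hepatocytes are meant to keep functioning normally, and added sites could in principle divert miR122 from its natural targets, which a viability assay would miss.

For that to happen, the sites would have to occupy a substantial share of the miR122 pool. Twenty nanograms of luciferase mRNA is roughly 20 billion molecules, or a million per cell, but probably only a few percent at most reach the cytosol. That leaves roughly ten thousand to a few tens of thousands of sites, arriving over hours, against something like 100,000 copies of miR122 per hepatocyte. Moreover, Argonaute 2 cleaves a perfectly matched target and moves on, so one complex handles many transcripts. Effective sponges generally rely on sustained expression of multiple bulged sites that resist cleavage. A single brief dose of this construct is unlikely to disturb normal regulation appreciably.

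You would be entitled to conclude that one miR122 site reduces expression from this modified mRNA by about 80% at six hours in primary human hepatocytes, without detectable loss of viability. The unchanged signal in the miR122-negative line argues against a generally defective transcript and supports silencing by endogenous miR122. Provided the three donors agree, this is a sound demonstration of hepatocyte detargeting in culture, with about a fifth of the expression remaining.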